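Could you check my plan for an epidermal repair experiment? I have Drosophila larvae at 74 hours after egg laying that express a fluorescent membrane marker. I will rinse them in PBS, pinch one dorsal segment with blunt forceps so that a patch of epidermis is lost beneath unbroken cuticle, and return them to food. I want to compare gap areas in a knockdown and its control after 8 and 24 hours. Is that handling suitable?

Yes, go ahead as planned. Handling would need to change if you were piercing these larvae, because their bodies are pressurized and a puncture made in PBS regularly lets gut and fat body escape. Needle wounds at this age are therefore made under mineral oil. Your pinch leaves the cuticle unbroken, so the organs have no opening to pass through. Rinse in PBS, pinch the same segment with consistent force, and return the animals to food. Handle unpinched siblings alongside them, and image both genotypes at your two time points.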